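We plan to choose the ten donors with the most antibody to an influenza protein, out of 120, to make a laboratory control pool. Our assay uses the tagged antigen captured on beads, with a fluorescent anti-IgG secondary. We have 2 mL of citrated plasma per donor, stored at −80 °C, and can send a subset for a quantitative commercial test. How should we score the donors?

Your selection depends on comparing many people's binding curves through a single figure, so consider what that figure leaves out. A halfway point is defined by each curve's own top and bottom. Wherever tops vary, a feeble response and an enormous one can reach halfway at the same dilution and receive the same score.

With plasma on tag-captured antigen, the tops can vary by several orders of magnitude, and nobody has established why. Choosing by EC50 could fill your pool with low-plateau donors while better ones stay in the freezer.

A signal near the top of its own curve can still measure antibody level, so keep that information. Start with a subset spanning weak to strong responses, in eight fourfold steps from 1/25, with antigen-free beads in each well. Overlay the unscaled curves, since the evidence comes from one laboratory and your platform may differ.

If the plateaus are far apart, calculate both the background-subtracted area under the curve, over a fixed log-dilution range, and log(antigen-bead signal / empty-bead signal) at 1/100. Compare each with the commercial test by Spearman correlation. If the single dilution does as well, use it to screen all 120. Should your strongest candidates bunch at one bead or detector ceiling, dilute them further before picking the ten.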